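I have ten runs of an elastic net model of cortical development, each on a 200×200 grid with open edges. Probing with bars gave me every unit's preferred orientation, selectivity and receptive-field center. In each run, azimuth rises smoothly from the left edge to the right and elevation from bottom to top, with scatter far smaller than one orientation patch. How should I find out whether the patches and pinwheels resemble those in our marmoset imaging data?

Most people would color the grid by orientation and measure its domains and pinwheels, and here that is the right choice. It goes wrong in models lacking global retinotopy, such as topographic ICA, where remote grid clusters share image locations and the domains dissolve in visual space. Your azimuth and elevation progress smoothly across the entire grid with little scatter, so the grid can stand in for cortex.

1. Display each run with a cyclic color scale covering 0° to 180°.
2. Build the complex map z = s exp(2iθ), where s is selectivity and θ is preferred orientation in radians. Build the equivalent map for each marmoset.
3. Choose the regions to analyze. Trim the model's borders, and mask large vessels and anything outside V1 in the images. Record each remaining area A.
4. Subtract the mean of z, take the two-dimensional Fourier transform, and average its power over direction. If the peak lies at f cycles per unit length, the domain spacing is Λ = 1/f.
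5. Apply the same mild low-pass filter to both kinds of map, setting its cutoff relative to Λ. Noise creates false pinwheel pairs, while heavy smoothing erases real ones.
6. Find the crossings of the zero contours of the real and imaginary parts of z. Confirm that orientation rotates by 180° around each, and record the direction of rotation.
7. For N pinwheels, compute the density NΛ²/A. Also measure nearest-neighbor distances in units of Λ, so that grid steps and millimeters become comparable.
8. Vary the filter cutoff modestly to confirm that the counts are stable.
9. Report the differences between model and marmoset with confidence intervals, treating each run and each animal as one replicate.

Agreement in density and neighbor distances would support a marmoset-like layout on those measures. Use the grid map as your main figure.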